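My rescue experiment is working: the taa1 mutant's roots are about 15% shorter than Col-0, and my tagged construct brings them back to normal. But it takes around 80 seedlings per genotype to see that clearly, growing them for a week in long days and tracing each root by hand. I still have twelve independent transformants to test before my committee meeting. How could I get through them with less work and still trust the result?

Switch to an ACC assay in the dark. Ethylene needs TAA1 to inhibit root growth fully, so on ACC the mutant has obviously longer roots than Col-0, and a rescued line goes short again. You can score that by eye after three days with about 20 seedlings per line.

- Pour your usual medium with and without 10 µM ACC, adding it from a filter-sterilized stock once the agar has cooled. If you have a spare week, try 0.2, 1 and 10 µM on the controls and choose the lowest dose that separates them clearly.
- Put Col-0, taa1 and your proven rescue line on every plate, alongside three or four coded transformants.
- Stratify for three days, give a few hours of light to synchronize germination, then wrap the plates in foil and stand them vertically at 22°C for three days.
- Scan the plates and score roots as short, intermediate or long. Ignore hypocotyls, which still respond in the mutant, and leave out late germinators.

The plates without ACC matter because a sickly line with short roots would otherwise look rescued. For the committee figure, measure 15 roots per line and treatment, show each line's ACC length as a percentage of its untreated length, and repeat with a second sowing.

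For a second readout, move the plates without ACC into continuous light for four more days, still vertical. Upright growth with this dark-to-light schedule aggravates taa1's root defects, so its roots should wander and their tips degenerate, while rescued roots grow straight down. The strength of this effect may vary between labs, so rely on it only if your controls separate clearly.

If your seed is T2, sow about 40 per line and expect roughly a quarter to stay long on ACC with a single insertion. Score the two classes separately, since averaging would make full rescue look partial. Leave out the selection agent, which affects root growth. If the tag is fluorescent, checking that the short seedlings glow gives you a good internal control.

Should ACC separate the controls poorly, try hypocotyl elongation at 28°C in the light, which is reduced in taa1 and also tests rescue in the shoot. Either way, save the 80-seedling assay for the one or two lines you will keep using, and trace those with SmartRoot to save time.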